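Measuring the stored lipid Gb3 is meant to rank enzyme treatments in mice with Fabry disease. I read that in kidney the hydroxylated forms barely respond, for unknown reasons, so summing all forms makes treatments look alike. Any total can misrepresent the one ingredient I care about.

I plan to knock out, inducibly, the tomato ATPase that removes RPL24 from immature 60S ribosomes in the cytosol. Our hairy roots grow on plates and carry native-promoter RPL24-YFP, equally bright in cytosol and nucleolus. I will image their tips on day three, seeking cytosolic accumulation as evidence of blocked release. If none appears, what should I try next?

My readout is also a total, in which one component can swamp or offset another. Ribosome-bound RPL24 corresponds to the responsive lipid, and free RPL24 to the remainder, so I could dismiss a working knockout. Unlike lipid classes, though, my pools look identical to the instrument. I need another reporter.

In Arabidopsis, cytosolic RPL24C-YFP starts high and actually falls when release fails, contrary to yeast and human cells. Nobody knows why, and for tomato I can only suspect it. I'll try the tomato counterpart of YFP-NOG1-1, a normally nucleolar factor thought to leave the particle only after RPL24. If its uninduced cytosol is dark, I'll score background-subtracted cytosolic gain at identical settings. Then I'll compare cytosolic 60S gradient fractions by mass spectrometry, where a real block should enrich RPL24, NOG1 and BUD20.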